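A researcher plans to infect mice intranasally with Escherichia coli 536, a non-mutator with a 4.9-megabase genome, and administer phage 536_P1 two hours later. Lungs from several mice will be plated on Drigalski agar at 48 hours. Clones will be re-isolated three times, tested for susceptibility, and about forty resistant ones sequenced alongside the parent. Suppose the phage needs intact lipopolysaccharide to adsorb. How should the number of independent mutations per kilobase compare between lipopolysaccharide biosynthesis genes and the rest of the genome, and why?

Phage killing favours cells that cannot adsorb it, and many different disruptions of lipopolysaccharide synthesis achieve that. Most resistant clones should therefore carry a mutation in this pathway, which occupies a few tens of kilobases, roughly 1% of the genome.

Could mouse passage, plating and re-isolation create a similar pattern? A non-mutator acquires roughly 0.001 mutations per genome per generation, so even 200 generations add only about 0.2 per clone, scattered widely. Drigalski agar tends to penalise severe envelope defects, which would reduce the enrichment. Sequencing the parent removes pre-existing differences, and identical mutations from one mouse should be counted once.

As a rough illustration, thirty independent hits in 50 kilobases give 0.6 per kilobase, whereas ten to twenty elsewhere give 0.002 to 0.004.

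Lipopolysaccharide genes should thus carry far more independent mutations per kilobase, plausibly a hundredfold or more, because the phage selects spontaneous receptor mutants from the population without those genes needing to mutate any faster.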